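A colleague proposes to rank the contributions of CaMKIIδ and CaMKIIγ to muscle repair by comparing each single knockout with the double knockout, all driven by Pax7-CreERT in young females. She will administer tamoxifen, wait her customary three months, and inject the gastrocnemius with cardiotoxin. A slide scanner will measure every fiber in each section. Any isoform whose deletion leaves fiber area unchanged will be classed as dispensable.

The weak point is the step from unchanged area to a dispensable isoform. Three months after tamoxifen, quiescent satellite cells can still contain CaMKII. A single injury may consequently underrate either gene, however many fibers the scanner counts.

The most valuable addition is a direct check of each line. She should injure one leg in a few animals, allow it to regenerate, and sort satellite cells from each side. Recombination and the relevant isoforms should be measured against controls without any time in culture. Low recombination or a contaminated sort needs correcting before she goes further.

Where protein remains in well-recombined cells from the uninjured side and declines only on the regenerated side, she should pilot the following schedule alongside a single injury.

Tamoxifen is given intraperitoneally on six successive days beginning at four weeks old, and once a week thereafter until twelve weeks. The gastrocnemius then receives ten 3 µl injections of 10 µM cardiotoxin and is left to rebuild for eight weeks. A separate cohort is collected at that stage for a satellite-cell western blot, fiber sizing and Pax7-positive cell counts. This shows whether the protein has gone and whether the lines would enter the next round on unequal terms. The remaining mice are reinjured in the same muscle, which is collected for scanning 14 days later. Cre-negative floxed littermates and Cre-only controls undergo every procedure.

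On this schedule, she should size the groups for fibers about 10–15% smaller in the double knockout. The single knockouts might show less and need more mice. Her conclusions should also allow for the knockout nuclei that fusion delivers to fibers, since a size deficit will not demonstrate a defect confined to satellite cells.

I recommend postponing the ranking until the protein results are in. If all three lines are depleted before injury, she can keep her plan. If any loses its protein only after repair, she should run the pilot across all three.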